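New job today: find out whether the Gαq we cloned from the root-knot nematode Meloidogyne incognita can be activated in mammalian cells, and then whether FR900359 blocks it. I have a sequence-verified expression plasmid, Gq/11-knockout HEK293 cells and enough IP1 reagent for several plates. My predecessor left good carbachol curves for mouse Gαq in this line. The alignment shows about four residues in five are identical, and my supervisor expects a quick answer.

A quick plasmid swap could have me reporting a functional protein as inactive. Despite the sequence similarity, nematode Gαq can give no detectable signal through the endogenous M3 receptors that suffice for mouse Gαq. Worse, I could try the chaperone RIC-8A, see nothing, try extra M3 instead, see nothing, and abandon two things that work together. Perhaps poor folding and weak coupling each keep the signal below detection, though that is unproven. Both go in from day one.

First, I will transfect 2.8 million cells in a 10 cm dish with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector, using 24 µg polyethylenimine.

Second, I will set up Gαq alone and with each single addition in parallel, making up the DNA with empty vector. All four mixes need a partner lacking Gαq. Mouse Gαq will tell me the assay works, but not that the conditions suit my protein.

Third, at 48 hours I will put 50,000 cells into each well of a 384-well plate and stimulate for 40 minutes at 37 °C in LiCl buffer, with carbachol titrated up to 100 µM.

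Fourth, I will subtract unstimulated from stimulated IP1 concentration. A mix passes only if that difference climbs with dose and beats its partner across three independent transfections. If all are flat, I must look at expression and localization before saying anything about activity.

Fifth, I will pick the agonist dose for FR900359 tests from my own curve, since the response may peak below the top dose.

Finally, I will confirm any block by calcium mobilization and give a separate potency for each assay, because they can differ considerably.

The double requirement rests on one protein with one receptor, and other groups have had mixed outcomes. My four-way pilot is how I check whether it applies here.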